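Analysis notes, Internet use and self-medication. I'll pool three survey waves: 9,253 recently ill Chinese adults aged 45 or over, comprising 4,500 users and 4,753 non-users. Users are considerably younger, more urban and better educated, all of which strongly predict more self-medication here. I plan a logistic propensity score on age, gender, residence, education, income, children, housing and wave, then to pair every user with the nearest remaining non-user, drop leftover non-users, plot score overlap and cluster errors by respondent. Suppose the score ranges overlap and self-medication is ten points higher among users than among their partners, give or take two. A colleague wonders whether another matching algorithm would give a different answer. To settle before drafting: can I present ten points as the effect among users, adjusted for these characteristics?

Let's follow a young, urban, educated user through the matching queue. If she comes early, she gets a similar non-user. But such partners are scarce, and each is removed once chosen. If she comes late, she gets whoever remains, perhaps an elderly rural man with little schooling. With no limit on distance, we accept that pair.

How much does this matter? We need 4,500 partners from 4,753 people, so we keep about 95% of non-users whatever the scores say. Even if the 253 dropped self-medicate twenty points less than the average non-user, removing them moves the comparison rate by only about one point. Our matched groups are nearly the original groups, with users still younger, more urban and better educated, all of which push the difference upward.

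Would the plot warn us? Overlapping ranges show that similar non-users exist, but not that there are enough to go around. Clustering addresses repeated respondents and leaves this bias untouched. Our colleague's question therefore matters, because a method that reuses or reweights non-users could change the answer substantially, whereas merely reordering the pairing could not.

So we cannot present ten points as adjusted. It is close to the crude difference, and the adjusted effect is probably smaller, though we need a reanalysis to know by how much. We should match with replacement and a caliper, or weight non-users by their propensity odds, then check that standardised covariate differences fall below about 0.1. We should also inspect extreme weights and report any excluded users, since excluding them changes whom the estimate describes.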